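A control that has received the measuring reagent is, strictly speaking, a treated sample.

Consider autophagy, the cell's recycling service. Researchers gauge it by blocking disposal with bafilomycin and watching material pile up. But the drug also raises an early start signal, probably through reactive oxygen species. Well-fed controls then look partly starved, and the response to real starvation seems too small. Any assay reagent that acts on living cells can shift the reference point in this way.

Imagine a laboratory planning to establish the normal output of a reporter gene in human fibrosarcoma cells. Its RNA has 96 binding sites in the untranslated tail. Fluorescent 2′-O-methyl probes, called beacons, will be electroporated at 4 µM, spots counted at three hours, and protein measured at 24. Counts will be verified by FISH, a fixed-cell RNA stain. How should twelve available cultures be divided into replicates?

All twelve would receive the same probe, and repetition cannot expose a shift that every sample shares. The beacon takes bafilomycin's place, and the supposedly normal cultures take that of the fed controls. In this line, doses from 1.6 µM upwards increase both RNA and protein within a day, probably by making the RNA more durable. The laboratory would obtain a precise overestimate, and FISH, looking at the same molecules, would raise no alarm.

Some cultures should therefore go to choosing the dose, because detection peaks well before expression is disturbed. Split three of them across 0.05-5 µM, including a portion electroporated without beacon. Use FISH to find where detection stops improving. Independently, compare RNA by quantitative RT-PCR and protein by flow cytometry with the beacon-free portion, at three and 24 hours. Then run the remaining nine as replicates at the lowest plateau dose that leaves expression unchanged, probably 0.4-0.8 µM.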